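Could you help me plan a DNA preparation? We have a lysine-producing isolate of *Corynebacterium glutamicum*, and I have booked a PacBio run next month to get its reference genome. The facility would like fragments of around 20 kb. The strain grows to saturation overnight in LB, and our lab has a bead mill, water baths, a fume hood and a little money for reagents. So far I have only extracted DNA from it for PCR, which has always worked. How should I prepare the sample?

The usual approach is bead beating, but it can shear this organism's DNA to roughly 2–8 kb, which PCR would not reveal. Detergent alone is a poor fallback, because the tough envelope can resist even long incubations.

Instead, combine detergents with Zymolyase. Your bacterium lacks its main target, yeast β-1,3-glucan, but the commercial preparation also contains protease, which may help detergents breach the envelope. Do not assume that a purified glucanase will do the same job.

1. Pellet 25 ml of saturated overnight LB culture at 4,000 × g for 5 minutes.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A. Include 30 units of Zymolyase 100T, which is 0.3 mg at 100 units/mg. The mixture works despite the SDS and needs no lysozyme or proteinase K.
3. Incubate at 50°C for 30 minutes. Keep this step even though yeast protocols run cooler, since it is meant to promote protease activity.
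4. Incubate at 37°C for 3 hours with occasional gentle mixing. The lysate should turn viscous.
5. Extract with phenol:chloroform:isoamyl alcohol in the hood and precipitate with isopropanol. Mix by inversion and use wide-bore tips.
6. Measure yield by fluorometry, and look for DNA near 20 kb on a low-percentage or pulsed-field gel.

A smear below 10 kb suggests shearing or degradation, while a watery lysate with little DNA suggests poor lysis. Even good DNA can give much shorter reads.

The evidence is limited to one isolate, and the protease explanation is unproven. Start with the complete recipe well before your booking, and include a tube without Zymolyase to see whether it helps your strain.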